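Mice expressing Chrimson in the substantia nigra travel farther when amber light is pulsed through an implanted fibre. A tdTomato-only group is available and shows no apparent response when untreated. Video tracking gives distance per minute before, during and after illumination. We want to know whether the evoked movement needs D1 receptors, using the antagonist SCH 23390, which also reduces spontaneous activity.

Most people would first inject the Chrimson mice and test whether light still increases movement. Consider what that increase contains.

Under treatment t, a mouse moves at a baseline rate B(t). Illumination adds L(t), its response to light delivery itself, and, if it carries the opsin, S(t). Subtracting baseline in absolute units gives these expected changes:

Δ(Chrimson, t) = L(t) + S(t)

Δ(tdTomato, t) = L(t)

A rise in drugged Chrimson mice therefore fits complete blockade whenever L(drug) is large enough. Untreated controls do not measure L(drug), and light-off periods contain no L at all. Only drugged, illuminated controls supply it. Evidence on its size across drugs and rigs is thin, so it must be measured.

Run both groups under vehicle and antagonist, with matched light power, timing and previous exposure. Then calculate:

S(t) = mean Δ(Chrimson, t) − mean Δ(tdTomato, t)

Survival requires a confidence interval for S(drug) above zero. Attenuation is tested by S(drug) − S(vehicle), the group × drug × phase interaction. A wide interval spanning both zero and a substantial effect settles nothing.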